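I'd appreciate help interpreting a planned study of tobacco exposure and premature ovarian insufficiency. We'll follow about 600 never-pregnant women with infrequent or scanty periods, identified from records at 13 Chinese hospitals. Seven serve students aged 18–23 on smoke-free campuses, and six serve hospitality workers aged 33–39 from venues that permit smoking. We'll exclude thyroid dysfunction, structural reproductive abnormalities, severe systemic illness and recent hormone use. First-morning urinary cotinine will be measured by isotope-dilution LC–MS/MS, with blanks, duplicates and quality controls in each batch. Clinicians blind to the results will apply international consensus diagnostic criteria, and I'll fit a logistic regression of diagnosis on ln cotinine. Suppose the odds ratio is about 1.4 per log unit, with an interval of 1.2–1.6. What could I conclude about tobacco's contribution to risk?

Let's imagine that we report a tobacco effect and it proves false, although every blank, duplicate and blinded diagnosis was sound. Those checks show that we measured exposure and outcome properly. They cannot see how women came to have high or low cotinine, so we work back to recruitment.

If we sketch cotinine against age, we should get two clouds. The students are 18–23 with low cotinine, and the hospitality workers are 33–39 with higher cotinine. Ovarian insufficiency becomes much commoner with age, rising roughly tenfold between 20 and 30 and again by 40. Scanty or infrequent periods in students are also more likely to reflect polycystic ovaries or hypothalamic suppression. Our regression will therefore draw a rising line between the clouds even if tobacco does nothing.

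Could that produce the whole result? Suppose, as a rough estimate, that the groups differ by two to three natural log units of cotinine. An odds ratio of 1.4 per unit then corresponds to about a two- to threefold difference in odds. Fifteen years of age could easily supply that, and the narrow interval offers no protection against this bias.

Can we just adjust for age? With no overlap in ages, the between-group comparison cannot separate age from occupation, hospital and smoking policy. The useful information comes from cotinine differences among similar women at the same hospital, and there may be very few cases among the students.

So we could conclude that cotinine is associated with diagnosis in this pooled sample, but not that tobacco raises risk, or by how much. Tobacco may be harmful, yet I would expect much or all of this estimate to reflect age and setting. We should recruit exposed and unexposed women of the same ages at each hospital, or at least stratify by hospital, adjust for age and report the two groups separately.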